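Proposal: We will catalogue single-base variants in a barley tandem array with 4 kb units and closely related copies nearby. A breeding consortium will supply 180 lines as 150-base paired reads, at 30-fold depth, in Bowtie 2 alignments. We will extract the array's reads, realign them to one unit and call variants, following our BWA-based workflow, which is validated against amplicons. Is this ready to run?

Review: The workflow would be entered partway through, after someone else's program has decided which material it receives. When items are sorted first and measured afterwards, careful measurement cannot restore what was sent to the wrong bin, and it treats intruders as genuine.

Here the consortium's alignment divides reads between the array and its relatives. Array reads placed next door will never be extracted, so variants may be missed. Relatives' reads placed inside will be forced onto the unit, and their differences catalogued as barley diversity. This is a known problem in the human LPA repeat. For barley it is a suspicion, and its size is unknown.

The plan is therefore not ready, because realigning to one unit does not undo the first alignment, and the amplicon validation covers only the pipeline that was tested. Please obtain raw reads, or group each entire BAM by read name and convert it to paired FASTQ. Map everything to the whole genome with your validated BWA version, options and reference, and then extract. Use the consortium's alignments directly only if a subset of lines, processed both ways, gives matching calls.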